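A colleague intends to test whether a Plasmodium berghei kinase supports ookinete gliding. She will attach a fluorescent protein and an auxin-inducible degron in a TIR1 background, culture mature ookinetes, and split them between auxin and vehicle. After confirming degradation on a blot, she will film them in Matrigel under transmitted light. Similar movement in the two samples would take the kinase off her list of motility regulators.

An auxin-versus-vehicle difference measures only what the tagged kinase was still contributing. Her blot cannot tell her whether that contribution was normal.

A Toxoplasma CDPK2A line shows the danger. With an mNeonGreen degron, gliding is reduced beforehand and unchanged by depletion, whereas an HA-degron line starts normally and loses about half its moving fraction. The same fluorescent tag does not conceal the responses of CDPK1 or CDPK3, so the outcome for an ookinete kinase is an open question.

She should film the untagged TIR1 parent alongside her line, both with and without auxin, from at least three independent cultures, and score the fraction gliding. A baseline matching the parent's makes the usual comparison interpretable. A low baseline with a greater auxin response than the parent's still supports a role, though it may understate it. A low baseline without that response settles nothing, and would require a short-epitope rebuild or, if she already used one, an independent perturbation.

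Her movies need no fluorescence, so I recommend building with HA and the degron and approving the plan with the parental groups added.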